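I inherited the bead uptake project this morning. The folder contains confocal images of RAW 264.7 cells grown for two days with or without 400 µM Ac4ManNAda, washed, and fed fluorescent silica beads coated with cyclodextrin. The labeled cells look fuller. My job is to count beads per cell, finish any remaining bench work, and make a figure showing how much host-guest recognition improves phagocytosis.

These images can't give me that number, because the groups differ in cell state as well as in binding sites. Adamantane labeling activates this line with no cyclodextrin around. I should expect more CD11b, with CD86 and F-actin about as high as lipopolysaccharide (LPS) would push them. Such cells might eat more of any bead. Resting them overnight won't fix it, since some changes outlast washout by at least two days.

First I'll check labeling and growth together at 24 and 48 hours. MTT could drop by about a third just from slower division, so I'll need equal cell numbers and a death stain before blaming toxicity.

Next comes the essential part, which is testing the tag and sugar separately without beads. I'll run vehicle, Ac4ManNAda, amantadine and adamantanecarboxylic acid (each up to 800 µM), 400 µM Ac4ManNAc for acetylation, and 2 mM ManNAc, which enters cells poorly. My benchmark will be 100 ng/mL LPS for 24 hours. I'll divide each marker's fluorescence by the vehicle value. If the free tags partly mimic labeling and the sugars don't, that points to adamantane.

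I won't write "M1" on markers alone. I'll add a Griess assay, expecting no nitric oxide from labeling, and measure phalloidin by flow, since actin can rise without lasting pseudopodia.

Then I'll split one labeled batch among plain beads, coated beads and coated beads preblocked with amantadine. Coated minus plain uptake is my recognition estimate. Blocking should erase much of it, though reversible binding may leave some.

Finally, labeled minus unlabeled uptake of plain beads estimates activation. I'll also see whether amantadine pretreatment raises uptake with dose.

The mechanism is unknown, and I can't assume that Ac4ManNAc is inactive or our stock is clean, so I'll keep that arm and test for endotoxin. The figure will show both contributions.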